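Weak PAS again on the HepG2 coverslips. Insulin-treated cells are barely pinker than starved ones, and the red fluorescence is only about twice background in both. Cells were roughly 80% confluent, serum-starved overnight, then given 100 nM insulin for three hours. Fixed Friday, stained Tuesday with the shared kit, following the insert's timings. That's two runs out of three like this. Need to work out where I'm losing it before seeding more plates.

My best bet is tired reagents in the shared kit, given that both conditions are weak and it sometimes works. I can check that before seeding anything.

- I'll test the kit first. A drop of Schiff in formalin should turn red-purple promptly, and a slow or bluish result means replacing it. That doesn't test the periodic acid, so I'll make a fresh 0.5% solution, then stain liver sections and any spare coverslips with old and fresh reagents side by side.

- Storage is next, especially if the coverslips sat in PBS from Friday to Tuesday. Formaldehyde only traps glycogen indirectly, so it can leach out. I'll rinse briefly in cold PBS, fix immediately in 4% paraformaldehyde for 15 minutes and stain that day, or hold in 70% ethanol at −20°C.

- The cells may also have made little glycogen. HepG2 respond modestly to insulin, and serum starvation in high glucose doesn't empty their stores. I'll starve overnight in serum-free medium with 5.5 mM glucose or less, then give 25 mM glucose with or without 100 nM insulin from a fresh aliquot.

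If fresh reagents rescue the staining, it was the kit. If liver stains strongly with both but my coverslips stay pale, the problem is storage or biology. I should also check whether the good run was stained sooner or used a different bottle.

Then one small plate will settle the rest, with half stained immediately and half after four days stored as before. I'll use 10 minutes of periodic acid, 20 minutes of room-temperature Schiff and a 10-minute wash. Fed, high-glucose cells will be my positive control, and amylase-digested duplicates will show how much of that twofold signal is actually glycogen.

If fed cells stain well but insulin still does nothing, I'll blot for phospho-Akt after 15 minutes of stimulation. If signalling is intact, I'll switch to an enzymatic glycogen assay, which is better suited to a small difference.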